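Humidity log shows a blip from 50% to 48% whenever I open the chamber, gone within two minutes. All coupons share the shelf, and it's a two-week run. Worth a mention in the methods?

A brief mention is enough, and there is nothing to fix. A dip of two percentage points is within the stated accuracy of many humidity sensors, two minutes per opening is negligible over two weeks, and all your coupons experience it together.

You could write: "Coupons were held on a single shelf at 50% relative humidity, with transient decreases to 48% lasting under two minutes when the chamber was opened."

Add the temperature, the logger model and the mean and standard deviation of the humidity over the run, since those are what someone repeating the work will need. Keep the log with your raw data and carry on sampling as you are.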